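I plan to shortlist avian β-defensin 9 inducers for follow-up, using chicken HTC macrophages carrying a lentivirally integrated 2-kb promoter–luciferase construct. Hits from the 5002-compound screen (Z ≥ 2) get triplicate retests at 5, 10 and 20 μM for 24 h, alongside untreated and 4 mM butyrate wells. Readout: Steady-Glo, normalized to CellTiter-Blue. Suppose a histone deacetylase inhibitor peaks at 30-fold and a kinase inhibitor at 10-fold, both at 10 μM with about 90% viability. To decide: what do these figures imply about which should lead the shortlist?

I first wonder whether normalization creates the gap, but with both compounds at about 90% viability it cannot explain a threefold difference.

The reporter's location worries me more. It holds only 2 kb of promoter, lacks distant regulatory elements, and sits in foreign chromatin. Integrated lentiviral constructs are often partly silenced, and histone deacetylase inhibitors can relieve that silencing whatever the promoter. Only a threefold boost of this kind would erase the lead, and that is quite plausible. Butyrate cannot expose it, because it also inhibits deacetylases. The inhibitor probably does induce the real gene, as butyrate does, but the native locus could respond much more or much less than this fragment, and so could its response to the kinase inhibitor.

I would take both forward as confirmed reporter hits, without choosing a leader from 30-fold versus 10-fold. Those figures compare peak reporter responses and establish neither potency nor the order of endogenous induction. I would rank the compounds by AvBD9 RT-qPCR across doses in parental HTC cells, then in primary chicken macrophages. An unrelated promoter in the same lentiviral backbone would show how much of the signal is general transgene activation.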